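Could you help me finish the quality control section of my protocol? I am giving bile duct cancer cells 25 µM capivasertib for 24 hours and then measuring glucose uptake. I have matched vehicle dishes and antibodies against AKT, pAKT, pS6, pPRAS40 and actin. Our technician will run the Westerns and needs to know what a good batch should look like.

Pass batches with reduced pS6 and pPRAS40 and even actin, whether total AKT drops or holds steady. This exposure can lower AKT protein, so demanding a constant band could waste successful treatments.

First, run about three independent pilots with viability checks. Normalize each band to actin, then to vehicle. Next, choose thresholds that separate treated samples from vehicle variation, and record which way pAKT moves. It will probably rise, although decreases occur in some settings. Finally, give your technician those fixed thresholds before collecting any glucose uptake data.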